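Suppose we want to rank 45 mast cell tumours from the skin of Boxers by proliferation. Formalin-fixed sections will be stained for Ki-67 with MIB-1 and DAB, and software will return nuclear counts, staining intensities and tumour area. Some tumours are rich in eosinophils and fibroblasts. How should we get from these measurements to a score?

Most people would first divide brown nuclei by all nuclei. But brown = T + N, where T is labelled tumour cells and N is stained inflammatory and reactive stromal cells. Density is (T + N)/area, so N still inflates it.

Estimate N's share by identifying about 100 positives on inflamed slides. If it is negligible, count everything. Stained granulocytes are typically pale, so if N is sizeable but scarce among dark nuclei, try adding strongly stained nuclei per mm². Otherwise, try KIT/Ki-67 double labelling. Without a mast-cell-restricted count, flag heavily inflamed or stroma-rich tumours as unreliable.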